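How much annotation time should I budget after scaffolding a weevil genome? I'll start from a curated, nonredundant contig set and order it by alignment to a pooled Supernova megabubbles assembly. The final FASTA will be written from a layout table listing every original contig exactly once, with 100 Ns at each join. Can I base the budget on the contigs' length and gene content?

Best answer. A guide containing both haplotypes can upset an estimate like this. If its sequence gets imported, or contigs get repeated to match it, alleles become additional loci. The assembly swells, many BUSCOs turn up twice, and there are far more models to review.

Your layout table closes both routes. Each contig is used once, and the only additions are Ns, so the output contains exactly the biological sequence that went in. The guide's second haplotype has no way to enter.

Budget from the contigs, then, with your normal margin. Write out the scaffolds, mask repeats and annotate as planned.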